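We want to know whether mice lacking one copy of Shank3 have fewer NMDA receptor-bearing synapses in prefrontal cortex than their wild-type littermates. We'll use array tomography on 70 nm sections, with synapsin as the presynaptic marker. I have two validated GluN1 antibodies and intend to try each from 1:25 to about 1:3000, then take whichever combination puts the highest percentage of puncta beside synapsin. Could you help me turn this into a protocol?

You would be choosing the dilution by a percentage, although your result is a count per volume. In mouse cortex arrays, some validated glutamate receptor antibodies hold that percentage across your entire range, wandering by up to about 15 points in no common direction, while detected synapse density falls about two- to eightfold. Taking the top percentage can discard more than half your detections.

1. On wild-type ribbons, stain with each antibody at 1:25, 1:125, 1:625 and 1:3125, and include a ribbon without GluN1 antibody. Hold synapsin staining and imaging constant.

2. Align the sections. Convert each channel to foreground probability using its own mean and standard deviation, search for adjacent puncta in a 0.6 × 0.6 µm window, and threshold the final probability map at 0.9. Begin by requiring puncta of at least 0.2 × 0.2 µm in two consecutive sections, remembering that a scarce target may not span two.

3. Tabulate percentage and synapses per µm³. Rescore with synapsin shifted a few micrometres to estimate chance. Keep only conditions that clearly beat both this and the omission control, and reject densities far above about 1 per µm³.

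4. Make the decisive choice: for each antibody, take the weakest dilution that preserves density. Go weaker only if the percentage rises by more than the 15-point drift. The range 1:25 to 1:125 is workable, though not known to be optimal, and nearly half the detections can already be gone at 1:125.

5. Rank the two titrated antibodies mainly by percentage, letting density settle a near-tie.

6. Inspect the winner's images and test it on tissue lacking GluN1, such as a conditional knockout, because the better antibody can still be unusable.

Once it passes, stain both genotypes together at the dilution from step 4 and compare synapses per µm³ across animals.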